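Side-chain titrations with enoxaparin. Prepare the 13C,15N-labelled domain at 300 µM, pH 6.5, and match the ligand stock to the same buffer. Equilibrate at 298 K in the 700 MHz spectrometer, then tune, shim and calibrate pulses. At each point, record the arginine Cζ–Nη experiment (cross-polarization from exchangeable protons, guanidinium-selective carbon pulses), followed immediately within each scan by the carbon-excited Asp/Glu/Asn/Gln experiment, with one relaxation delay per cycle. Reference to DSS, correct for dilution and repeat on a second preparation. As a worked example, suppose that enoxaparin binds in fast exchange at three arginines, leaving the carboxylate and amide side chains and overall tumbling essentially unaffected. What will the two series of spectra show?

The two experiments draw on separate stores of magnetization. The arginine experiment starts from guanidinium protons and detects Cζ near 159 ppm. Its selective carbon pulses leave the aliphatic carbons and the side-chain carbonyls, at roughly 175 to 184 ppm, essentially untouched, so carbon polarization remains available for the second experiment.

Could sharing a scan nevertheless weaken the signals? Proton pulses and decoupling can modestly alter proton recovery and the heteronuclear NOE, but they do not erase the stored carbon polarization. Any such effect is repeated at every titration point and changes intensity, whereas binding is read from peak position. The combined acquisition is therefore suitable as written.

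In the arginine series, the Cζ–Nη peaks of the three contacting residues will move progressively as enoxaparin is added, usually more clearly in the nitrogen dimension. Fast exchange gives population-averaged positions, so there will be no separate free and bound sets of peaks, and the movement will level off towards saturation. The other arginines will stay approximately in place. In the Asp/Glu/Asn/Gln series, the spectra will superimpose, with essentially unchanged positions and linewidths, and with steady intensities after correction for dilution.

Fit the three arginine shift curves together, allowing for ligand depletion at 300 µM protein. Report the dissociation constant as apparent, because enoxaparin is a mixture of chains, and record the unchanged second series as showing no detectable perturbation of those side chains.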